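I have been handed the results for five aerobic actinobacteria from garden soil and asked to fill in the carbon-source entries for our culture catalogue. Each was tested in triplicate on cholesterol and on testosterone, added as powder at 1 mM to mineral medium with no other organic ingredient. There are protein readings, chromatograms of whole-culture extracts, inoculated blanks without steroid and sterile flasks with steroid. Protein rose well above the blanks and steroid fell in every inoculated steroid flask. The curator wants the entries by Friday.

Everything was delivered as powder, so I should consider whether that limits my answer. It would if I had to enter a negative. A capable strain can fail on a particular steroid until it gets methyl-β-cyclodextrin or tyloxapol, and its growth on another steroid would not settle the matter. I would then try both carriers separately.

Here, though, every strain grew on each steroid. There is no negative for poor delivery to explain, and one reproducibly positive condition is sufficient. I can do the ordinary analysis with the data I have.

First, I will match each culture to its inoculated blank and its sterile steroid control, using the same harvest time.

Second, I will subtract the blank's protein from the culture's protein. That gives net growth and accounts for the inoculum and any nutrients carried over with it.

Third, I will calculate the fraction removed as 1 − (steroid in culture ÷ steroid in sterile control). The extracts came from whole cultures, so leftover crystals and steroid stuck to cells are included in the measurement.

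Fourth, I will check the agreement among triplicates and look through the chromatograms for new peaks. Any accumulating metabolite deserves a note, because loss of the starting compound does not by itself show complete breakdown.

Fifth, I will enter sole-carbon use for each pair whose calculations confirm both net growth and removal. The medium contained no additional organic substrate to complicate that reading.

Finally, I will put the conditions beside each entry: aerobic incubation in mineral medium with 1 mM powdered steroid and no carrier. The entries will cover these two steroids only.

Adding carriers might change how quickly the strains grow, but the catalogue asks only whether they can. I need no new flasks, and the curator can have the entries this week.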